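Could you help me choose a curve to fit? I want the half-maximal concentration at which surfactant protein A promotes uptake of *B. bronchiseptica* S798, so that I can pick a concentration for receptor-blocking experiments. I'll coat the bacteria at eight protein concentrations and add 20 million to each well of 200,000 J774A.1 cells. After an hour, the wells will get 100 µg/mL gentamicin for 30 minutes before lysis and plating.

A four-parameter logistic curve is a reasonable choice, but it will describe uptake only if your colonies come from inside the cells. Your gentamicin step may not ensure that. Killing S798 completely in half an hour seems to take about 1 mg/mL, though that figure rests on informal experience.

Expect baseline recovery near 0.01%, or about 2,000 bacteria per well. If just one added bacterium in ten thousand survives outside and reaches the plate, that baseline doubles. Should the protein change how many survivors stay through the washes, your midpoint could shift too. I would work in this order.

1. Put 20 million bacteria into assay medium without macrophages. Prepare both uncoated bacteria and bacteria coated at your highest protein concentration.
2. Treat each preparation with 0, 0.1, 0.3 and 1 mg/mL gentamicin for 30 minutes.
3. Wash away the drug and plate each treated sample in full, so that you can detect far fewer than 2,000 survivors.
4. Choose the lowest dose that leaves both preparations without colonies while the untreated controls grow. If none does, lengthen the treatment and test again.
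5. Pilot the infection with that treatment. Keep your one hour and 100 bacteria per cell, and don't centrifuge them onto the monolayer. S798 is cytotoxic, and damaged membranes let gentamicin reach the bacteria you want to count.
6. Before lysis, measure lactate dehydrogenase (LDH) in the medium. The evidence that these conditions spare macrophages is only anecdotal, so look for readings close to those of uninfected wells. If they are higher, reduce the bacterial load and repeat the pilot.

The cell-free test cannot exclude survivors attached to macrophages, and it remains unknown whether 1 mg/mL spares every internalized bacterium. Describe the response as gentamicin-protected counts.

Once the kill plates are blank and LDH is near baseline, run all eight concentrations with that one treatment and fit your curve.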